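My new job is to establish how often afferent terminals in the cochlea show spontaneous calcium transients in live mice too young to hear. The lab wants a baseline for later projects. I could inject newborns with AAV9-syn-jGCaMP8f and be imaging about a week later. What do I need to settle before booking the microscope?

First I need to get a reporter line breeding, either Snap25-GCaMP6s or NeuroD1-Cre with floxed GCaMP6f. The injection is tempting, but it produces only about a tenth of the detections those animals give. I shouldn't treat that factor as exact, since it compares different lines, but it is far too large to build into everyone's baseline.

Why would a newer sensor show less? My best bet is low expression leaving small transients in the noise, but that's unproven. Filtering and a 200 ms minimum duration might remove its quicker signals. Surgery or genetic background might really reduce activity. So I can't assume that adjusting the software would rescue it.

If we later want viral rates, I'll need a few pups of each kind, matched for age and settings. I'd compare counts with and without the duration cutoff and see whether they track brightness and noise.

The virus remains useful for asking whether a mutant is almost silent beside identically injected controls. My job is a baseline, so I'll request the breeders today and describe the result as a detected rate.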